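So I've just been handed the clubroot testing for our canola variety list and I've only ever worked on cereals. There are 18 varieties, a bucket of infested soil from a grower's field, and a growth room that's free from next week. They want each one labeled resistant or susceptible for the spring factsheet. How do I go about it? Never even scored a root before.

Grow all 18 in the infested soil alongside a known susceptible variety, then score root galls at six weeks. Allow about 14 weeks for two runs.

1. Get a susceptible check such as Westar, a resistant check, and ideally untreated seed. Ask which variety the field grew, since its population may already overcome common resistance.
2. Mix the bucket thoroughly and blend it about 1:1 with unlimed or low-lime peat mix. Aim for pH 5.5 to 6.5, because alkaline conditions suppress clubroot. Save half the soil for the repeat.
3. Sow four randomized replicates of 12 plants per variety in small cells, plus susceptible plants in clean mix in a separate tray.
4. Hold at 20 to 24 °C with 16 hours of light. Keep the mix saturated for the first two weeks, then moist. Drying out early is a common cause of failure.
5. Wash the roots and score 0 for no galls, 1 for small galls on under a third of the roots, 2 for galls on one to two thirds, and 3 for more. Galls are solid, irregular swellings. Practice on the checks first and photograph each class.
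6. Calculate the disease index as the sum of scores divided by three times the number of plants, multiplied by 100. The susceptible check should reach about 60 or more.
7. Express each index relative to that check. A common convention calls under 30% resistant, 30 to 69% intermediate, and 70% or more susceptible, but confirm your region's rule. Ask for an intermediate label if you need it.

If the soil is weak or runs short, blend galls from the susceptible check in water, filter through cheesecloth, and give each week-old seedling 1 mL at ten million spores per mL. Freeze spare galls.

The spores survive for years, so contain runoff, autoclave waste and bleach washed tools. On the factsheet, name the soil's source, because the ratings apply only to that population.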